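Geneticists date a population's spread from the number of differences between pairs of DNA sequences. Their standard model allows a single expansion. Given a population that expanded twice, it settles on the stronger signal and can pass its fit test with a misleading date. An answer can thus reflect a built-in structure that nobody examined.

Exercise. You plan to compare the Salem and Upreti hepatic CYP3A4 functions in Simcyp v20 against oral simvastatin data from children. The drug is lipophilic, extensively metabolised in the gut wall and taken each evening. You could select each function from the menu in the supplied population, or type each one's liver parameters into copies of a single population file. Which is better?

Solution. The unexamined structure here is intestinal maturation, and the liver ranking corresponds to the date. Too little gut activity raises predicted exposure, so a sound liver function could be rejected for inadequate clearance.

Typing into copies is better, provided that you confirm the gut settings stay identical. The menu changes two organs, attaching a maturing intestine to Salem and no intestinal ontogeny to Upreti. For oral tacrolimus, default Upreti can overestimate AUC about twofold, and assigning it to both organs may bring predictions close. That finding has limited support and mixed corroboration, so for simvastatin it is something to check.

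A shared gut curve could still be wrong. Make six runs, crossing both liver functions with maturing, flat and Upreti gut curves, and hold CYP3A5 ontogeny fixed. Look for an absolute average fold error below 2, ideally below 1.25, with little age trend. Name a better liver function only if it wins under every gut curve.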